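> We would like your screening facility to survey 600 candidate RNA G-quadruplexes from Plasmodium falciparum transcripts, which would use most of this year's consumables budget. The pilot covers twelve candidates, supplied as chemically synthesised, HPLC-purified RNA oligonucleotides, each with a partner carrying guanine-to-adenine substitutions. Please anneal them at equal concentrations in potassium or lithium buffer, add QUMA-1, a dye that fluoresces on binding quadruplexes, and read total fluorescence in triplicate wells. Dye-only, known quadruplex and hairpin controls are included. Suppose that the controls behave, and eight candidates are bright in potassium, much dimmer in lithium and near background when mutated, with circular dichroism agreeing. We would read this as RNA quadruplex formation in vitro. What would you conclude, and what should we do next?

For your reading to be wrong, something other than an RNA quadruplex would have to produce the potassium preference, the dependence on guanines and the circular dichroism together.

Nonspecific dye binding is the simplest candidate, particularly as Plasmodium sequences tend to be rich in A and U and may offer flexible stretches. It should, however, persist in lithium and in at least some mutants. A guanine-dependent hairpin could disappear on mutation, but it has little reason to prefer potassium so strongly, and your hairpin control argues against it. The dye-only wells address a direct effect of buffer on fluorescence.

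Contaminating DNA quadruplexes could mimic much of the pattern in material transcribed from a template. Your oligonucleotides are chemically synthesised and purified, so there is no template to carry over. Unequal loading is also a poor explanation, given the matched concentrations and the comparison of each RNA with itself across salts.

The dye could promote folding that would otherwise be weak. Circular dichroism, measured as usual without dye, answers that objection. Its spectrum alone can be confused with that of ordinary helical RNA, but here it agrees with independent chemical and sequence evidence.

Finally, several strands could assemble into a quadruplex and pass every one of these tests. Your design cannot distinguish that from folding within one strand, but both are RNA quadruplex formation in vitro, which is all you propose to claim. It would become an issue for a later claim about folding within a transcript in the parasite, and it does not undermine this survey.

I would therefore conclude, with high confidence, that these eight RNAs form quadruplexes under your assay conditions. The other four are simply not demonstrated positives, and eight out of twelve is too small a sample to fix the eventual hit rate. The pilot has shown that the assay discriminates on your own sequences, and I see no further experiment that needs to precede the spending. Go ahead with the 600 candidates, using the same preparation, comparisons and controls.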